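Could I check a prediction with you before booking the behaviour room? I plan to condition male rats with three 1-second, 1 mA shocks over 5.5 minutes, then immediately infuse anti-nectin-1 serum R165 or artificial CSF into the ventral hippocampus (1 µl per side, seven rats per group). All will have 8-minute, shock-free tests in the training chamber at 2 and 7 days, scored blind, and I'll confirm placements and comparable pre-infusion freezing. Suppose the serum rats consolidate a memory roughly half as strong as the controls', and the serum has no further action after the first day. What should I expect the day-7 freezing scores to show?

Contextual freezing was developed as a memory measure in healthy rodents given a few moderate shocks. It relies on the animals sensing the shock, being able to freeze normally, and scoring within a range where more fear produces more freezing. These rats are trained before infusion, and the serum is inactive by the first test, so the first two conditions should hold. Three 1 mA shocks give strong conditioning, but are unlikely to saturate an eight-minute test so completely that a halved memory is hidden.

The simplest interpretation also assumes that earlier testing has not reshaped the memory, and here the day-2 session amounts to eight minutes of extinction. Could that create or erase the day-7 difference? Both groups receive the same exposure, with no serum still acting on extinction or reconsolidation. Controls might lose more freezing because they have more to lose, but erasing the gap would require them to shed about half their memory while the serum rats lost almost none. One session usually produces only partial extinction after this training, and five days allows some spontaneous recovery. Retesting may therefore alter the size of the gap, but is unlikely to remove it, and the difference would already exist on day 2. Separate animals tested only on day 7 would be needed only to measure retention free of retesting.

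The expected day-7 result is lower freezing in the serum rats than in the controls, since clearance of the serum does not restore a memory that was poorly consolidated. Both groups will probably be at or somewhat below their day-2 levels. Rough illustrative values are 40–60% freezing in controls and 20–35% in serum rats, although half the memory need not give exactly half the freezing. The plan can go ahead on that prediction.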